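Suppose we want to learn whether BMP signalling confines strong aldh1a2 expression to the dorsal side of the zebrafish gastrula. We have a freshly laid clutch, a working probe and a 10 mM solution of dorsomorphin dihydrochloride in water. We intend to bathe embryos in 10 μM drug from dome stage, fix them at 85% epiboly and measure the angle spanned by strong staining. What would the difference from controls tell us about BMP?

Work backwards from the stain. The domain widens according to how far BMP activity falls, and that depends on the drug concentration at the cells. As a rough model, write

change in angle = S × I(a × C).

Here C is the bath concentration, a is the fraction of that concentration reaching the cells, I is the resulting inhibition, and S is the domain's dependence on BMP. We want S but set only C. A small change could therefore mean either little dependence or poor access.

Embryos inside chorions reportedly respond much less to this salt at 10 μM, probably because a is lower. Increasing C risks off-target effects, so remove the chorions first.

At about 3 hours, swirl all embryos, including controls, in 0.5 mg/mL pronase until chorions begin collapsing. Rinse three times in E3 and keep them submerged on thin agarose. At dome, dilute the stock 1:1,000, giving controls water. Expect moderate dorsalization, with staining extending ventrally.

The report is unquantified and comes from one laboratory, and the mechanism is untested. To check the effect, compare drug-minus-water differences in intact and dechorionated siblings.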